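Why not always choose the strongest setting? Yeast can be made to expand a run of repeated genes by nicking the DNA at both ends. Two highly active nicks can produce less expansion than an unequal pair, possibly because breaking both ends at once defeats repair.

In tooth research, a coating may guide orderly enamel growth in artificial saliva yet appear worthless in a strongly supersaturated solution, where spontaneous precipitation probably swamps it. In each case, the useful product is greatest somewhere short of maximum drive.

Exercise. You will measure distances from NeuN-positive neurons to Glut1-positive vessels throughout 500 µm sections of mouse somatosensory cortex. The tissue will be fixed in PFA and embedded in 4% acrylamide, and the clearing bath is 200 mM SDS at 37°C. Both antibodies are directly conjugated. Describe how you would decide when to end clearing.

Solution. Clearing duration is the adjustable drive, like nicking activity or supersaturation, and labeling through the section is the product. The resemblance warns of a peak but cannot locate it. Overshooting could hide deep vessels and exaggerate the measured distances.

Here the peak can come early. NeuN can improve between days one and two while Glut1 holds steady, and both can label less deeply by day three, probably because of damaged epitopes. Transparency is therefore no guide. Since results vary between laboratories, verify this with sections from three mice cleared for one, two and three days. Stain for 18–24 hours, image identically, and subtract background in every plane. Compare each antibody's brightness and half-maximum depth. Pick the time that serves both, probably 48 hours, and confirm that a three-day stain at 5 µg/mL labels the center.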